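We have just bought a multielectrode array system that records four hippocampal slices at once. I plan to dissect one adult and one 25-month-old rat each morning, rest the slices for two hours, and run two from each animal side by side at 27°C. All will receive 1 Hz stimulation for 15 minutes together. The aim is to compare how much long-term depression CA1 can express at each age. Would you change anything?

Delay stimulation until about 5–7 hours after each rat's dissection. This form of depression develops over hours in cut tissue, and aged slices develop it more slowly. Running them simultaneously therefore leaves the old ones further from their maximum, giving an apparent deficit that can disappear by afternoon. The window comes from a single laboratory, so verify it on your arrays. Stimulate fresh sets of slices at staggered times, plot the percentage fall in field EPSP slope against hours since dissection, and compare ages where both curves have levelled off.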